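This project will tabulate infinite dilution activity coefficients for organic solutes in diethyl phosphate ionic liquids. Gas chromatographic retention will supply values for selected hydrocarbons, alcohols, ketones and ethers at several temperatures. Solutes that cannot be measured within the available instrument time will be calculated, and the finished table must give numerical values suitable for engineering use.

We will select the COSMO-RS level separately for each solute family, because costlier levels shift the bias without reliably shrinking it. Hydrocarbons will provisionally use the cheapest, BP-SVP-AM1, which tends to come closest while running low. BP-TZVP runs lower still, and BP-TZVPD-FINE overestimates alkanes about tenfold. Alcohols, ketones and ethers will provisionally use FINE, which suits them best.

Since findings vary among laboratories, we will check all three against our measurements, on the same ion-pair basis. Each family's final level will be the one minimizing the root mean square of ln(predicted/measured).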